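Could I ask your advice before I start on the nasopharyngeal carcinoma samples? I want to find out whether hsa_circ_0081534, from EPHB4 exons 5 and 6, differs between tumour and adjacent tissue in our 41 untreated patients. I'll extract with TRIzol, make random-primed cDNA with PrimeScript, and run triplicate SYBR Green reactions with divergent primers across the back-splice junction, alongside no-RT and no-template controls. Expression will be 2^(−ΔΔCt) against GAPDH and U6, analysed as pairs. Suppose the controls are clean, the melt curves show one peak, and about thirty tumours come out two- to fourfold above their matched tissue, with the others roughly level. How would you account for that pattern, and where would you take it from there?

Divergent primers detect an exon order, so a genomic duplication placing exon 6 before exon 5 could imitate the back-splice. Clean no-RT controls exclude amplification from DNA, though not from a spliced transcript of such a duplication. To explain this pattern, however, the same small rearrangement would have to recur in about thirty independent tumours. It should also give a nearly present-or-absent contrast, whereas adjacent tissue has measurable signal only two- to fourfold lower. An inherited duplication would affect both tissues. Rearrangement is therefore very unlikely.

Reference drift could shift ratios by a cycle, but GAPDH tends to rise in tumours, which would understate an increase. Agreement with U6 would make that explanation weaker still.

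The likeliest account is that hsa_circ_0081534 is more abundant in roughly three quarters of these tumours, with ordinary variation in biology and tumour content explaining the remainder. The next steps are to sequence the amplicon across the junction, confirm RNase R resistance relative to linear EPHB4, and measure linear EPHB4 in the same pairs to distinguish greater host transcription from selective circle accumulation. Junction-specific in situ hybridisation can then identify the expressing cells, followed by clinical correlation and junction-directed knockdown to test function.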